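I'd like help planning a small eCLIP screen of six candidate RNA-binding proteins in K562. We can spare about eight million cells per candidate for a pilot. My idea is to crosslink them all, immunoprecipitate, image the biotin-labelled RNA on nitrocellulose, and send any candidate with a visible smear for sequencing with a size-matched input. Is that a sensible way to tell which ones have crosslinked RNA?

Split each batch into two lots of four million and leave one unirradiated. On some nitrocellulose, K562 immunoprecipitates produce a visible signal without UV, so your smear test could count background as crosslinking. About a tenth of the crosslinked signal is typical, but the share differs among proteins, and each candidate needs its own pair.

Use half-size pCp-biotin ligations, with 250 pmol each, where you would normally add the RNA adapter. Blot each pair together on the membrane intended for sequencing. From one chemiluminescent exposure, calculate no-UV intensity divided by UV intensity for that protein's excision window.

Where the ratio is above roughly 0.2, make libraries on both your membrane and one with less background. That value is a practical prompt, unvalidated as a pass mark. Keep the data if enrichments and significant peaks match between membranes about as closely as between replicates on one.

Avoid demanding spotless controls, because profiles normalized to input generally change little with this background. Send every candidate with a clear UV smear and only a faint partner lane straight on to sequencing.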